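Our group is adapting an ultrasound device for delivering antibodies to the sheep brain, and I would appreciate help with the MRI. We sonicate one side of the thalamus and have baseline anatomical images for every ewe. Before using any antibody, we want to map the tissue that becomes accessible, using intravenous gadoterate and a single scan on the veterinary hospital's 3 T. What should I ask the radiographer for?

Ask for T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE, starting near TR 700 ms and TE 6.4 ms, with coverage adjusted for sheep. It dims circulating blood while preserving signal from escaped gadoterate. Subtle leaks may vanish on MPRAGE, and changing to FLASH still leaves bright vessels to pad your map.

Overlay the image on baseline anatomy and outline foci absent from the untreated side, rejecting any that continue as veins.

Findings elsewhere are inconsistent, and these are macaque settings, so check them against gradient echo in your first ewes.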